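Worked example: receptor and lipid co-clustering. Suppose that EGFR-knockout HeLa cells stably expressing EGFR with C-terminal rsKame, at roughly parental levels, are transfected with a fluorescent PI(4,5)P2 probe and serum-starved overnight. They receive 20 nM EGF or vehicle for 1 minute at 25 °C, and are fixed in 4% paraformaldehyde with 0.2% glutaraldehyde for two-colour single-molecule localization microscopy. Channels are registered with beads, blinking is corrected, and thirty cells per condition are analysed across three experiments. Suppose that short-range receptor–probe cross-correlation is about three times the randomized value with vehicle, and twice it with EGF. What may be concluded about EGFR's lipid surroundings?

The first consideration is whether the tagged receptor represents native EGFR. A C-terminal fluorescent protein could hinder tail phosphorylation or effector docking, but it lies far from the ligand-binding site and the basic juxtamembrane segment that contacts PI(4,5)P2. Such fusions generally signal well, and near-parental expression limits crowding. The change with EGF also suggests a responsive receptor, so serious distortion is unlikely.

The second is what the probe reports. It detects accessible PI(4,5)P2, so lipid tightly bound by proteins is undercounted. A uniform loss of probe would not by itself lower a correlation normalized to randomized positions. Membrane folds could raise both values, but would have to concentrate both labels severalfold at short range to explain the result, which is unlikely in flat membrane regions.

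The data therefore support the conclusion that resting EGFR lies in nanoscale regions enriched in accessible PI(4,5)P2, and that one minute of EGF weakens this association without abolishing it. Enrichment falls by about a third, or the excess over random by half. Local hydrolysis by PLCγ is a plausible cause, but conversion to PIP3, probe displacement and receptor redistribution remain possible, and the correlation does not establish direct binding.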